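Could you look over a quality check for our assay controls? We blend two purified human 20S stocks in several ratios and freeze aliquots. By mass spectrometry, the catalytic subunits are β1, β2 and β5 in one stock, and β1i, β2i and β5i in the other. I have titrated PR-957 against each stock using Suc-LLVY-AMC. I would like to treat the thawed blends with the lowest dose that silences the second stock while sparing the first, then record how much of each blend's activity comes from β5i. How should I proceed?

Use the dose you propose. A dose set on immunoproteasome can mislead when a sample contains the β1–β2–β5i intermediate, as liver or kidney may. That particle appears to need more PR-957, so part of its activity survives and gets credited to standard proteasome. Your blends contain only two characterized stocks, and assembled 20S particles do not trade catalytic subunits on mixing. All your β5i is therefore in immunoproteasome, which is the correct calibrator.

Run each blend beside both pure stocks, with inhibitor and with vehicle. Keep the enzyme concentration and pre-incubation the same as in your titrations. Subtract the substrate blank, take initial rates, and calculate I = 1 − treated rate/vehicle rate.

The β5i share is then f = (I_blend − I_standard)/(I_immunoproteasome − I_standard). You can assign the remainder to standard proteasome without obtaining another reference or raising the dose. Label each batch with its share of activity, which may differ from the mixing ratio because the two stocks need not cleave the substrate equally fast.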